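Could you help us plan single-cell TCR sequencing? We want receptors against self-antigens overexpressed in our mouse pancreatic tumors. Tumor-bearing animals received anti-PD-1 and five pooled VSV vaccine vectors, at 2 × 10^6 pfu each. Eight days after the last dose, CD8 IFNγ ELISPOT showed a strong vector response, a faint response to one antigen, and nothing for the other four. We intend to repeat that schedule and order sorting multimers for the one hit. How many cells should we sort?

The cell number depends on which responses exist and when you collect them, and day 8 settles neither. CD8 responses to self-antigens carried by VSV can expand through the following weeks, although antiviral kinetics would predict a decline. With each vector at a fifth of the total dose, any of your four blanks could be positive at day 30. I would do the following before ordering multimers.

1. Repeat the screen with the decisive harvest about 30 days after the last dose. This is the change that counts most. Include a day 10 group to follow the trend, without using it to exclude anything.

2. Allocate mice to dates now, and consult your survival curves so that treatment begins early enough for controls to finish. Track deaths, as survivors skew late averages upward.

3. Hold the dose per vector equal across candidates. Before abandoning a pooled negative, give it alone at the full 10^7 pfu.

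4. At both harvests, include anti-PD-1 alone and anti-PD-1 with 10^7 pfu of an irrelevant-antigen vector. The antibody can expand antitumor cells by itself, whereas vector lacking tumor antigen can blunt that effect.

5. Test purified CD8 cells against medium, each candidate's peptides, a vector peptide, your pancreatic line, and an unrelated tumor line. Use the same density on both dates, adding a sparser set of late wells so that larger responses stay countable.

6. Compute net spots per million as (stimulated spots − medium spots) × 10^6 / CD8 cells plated. Retain antigens that exceed the vector control from the same harvest, with the peptide wells confirming specificity. Follow borderline, growing responses for longer.

Then buy multimers for the retained antigens, and size the sort from a pilot stain at the better time point. Day 30 rests on little evidence, so let your own cohorts guide that choice. You will still need to test separately whether these T cells restrain tumors.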